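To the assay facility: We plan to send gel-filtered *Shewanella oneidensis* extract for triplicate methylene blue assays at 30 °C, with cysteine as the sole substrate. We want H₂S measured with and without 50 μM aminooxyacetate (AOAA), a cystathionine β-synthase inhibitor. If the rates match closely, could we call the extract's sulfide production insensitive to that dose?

Reply: A net signal can hide opposing drug effects. In neurons, blocking one calcium channel also weakens a potassium brake, masking the lost influx. Likewise, this bacterium's apparent β-synthases are cysteine synthases, and AOAA raises H₂S in LB cultures, most likely by blocking sulfide consumption by CysK.

However, that sink requires O-acetylserine. Gel filtration removes such small molecules, and you supply only cysteine, so there is no such consumption for the drug to block.

You could therefore draw your conclusion. We will run the ordinary drug and vehicle pairs, measure initial rates, and report their ratio with a confidence interval.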